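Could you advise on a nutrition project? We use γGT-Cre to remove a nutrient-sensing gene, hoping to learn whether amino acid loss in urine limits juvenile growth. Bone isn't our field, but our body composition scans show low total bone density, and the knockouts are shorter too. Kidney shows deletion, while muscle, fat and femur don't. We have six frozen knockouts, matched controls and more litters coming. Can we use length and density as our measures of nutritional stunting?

Check the backbone first. γGT-Cre sometimes deletes there while leaving the femur negative, and those structures develop from different embryonic tissues. Malformed vertebrae could mimic stunting and skew scanned density in either direction.

X-ray all your carcasses for wedged or fused vertebrae. Then run deletion PCR separately on lower vertebrae, cord and tail vertebrae, adding gut and endocrine glands. Your negative muscle already argues against germline deletion. Record curly tails in the coming litters from birth, and tally all defects by genotype.

If the spine is positive, both proposed measures may be confounded. Rely instead on femoral length and density, backed by mineral and hormone measurements. Have a reporter cross examined in embryos and adults to see whether the recombined cells express your gene. Before crediting urinary losses, seek the same growth deficit with a second proximal tubule driver at comparable losses.

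The evidence comes from just one floxed gene, so I can't predict your result. Spinal deletion could be harmless, or could coexist with real nutritional stunting.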